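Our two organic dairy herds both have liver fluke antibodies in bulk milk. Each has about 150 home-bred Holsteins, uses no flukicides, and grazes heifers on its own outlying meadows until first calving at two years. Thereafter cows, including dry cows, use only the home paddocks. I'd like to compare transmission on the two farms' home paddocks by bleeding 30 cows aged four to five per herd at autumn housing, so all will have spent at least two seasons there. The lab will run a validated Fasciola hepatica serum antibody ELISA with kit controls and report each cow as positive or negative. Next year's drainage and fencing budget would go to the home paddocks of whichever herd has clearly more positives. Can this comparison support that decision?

For the comparison to guide your spending, a positive result needs to reflect infection picked up on the home paddocks. Home-bred cows rule out bought-in infection, and matching age, season and assay removes several other differences. Thirty cows per herd will reveal only a large gap, but you are asking for a clear one.

That leaves the outlying meadows, which give each herd its own separate exposure before calving. Would two seasons at home erase it? Cattle clear many flukes within a year or so, but some can survive for two years or longer, and antibodies can linger for months afterwards. Without flukicides, nothing cuts those infections short. Your cows left the meadows only two to three years ago, so the wait should reduce carry-over but cannot be trusted to remove it.

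A positive or negative report makes this more serious, because a cow with a few old flukes can count the same as one heavily infected this summer. A herd with wet heifer meadows and fairly safe home paddocks could therefore have more positives, sending your money to the wrong land. Bulk milk cannot settle the matter, since it includes cows recently back from those meadows.

What would locate transmission is a cow turning from negative to positive while grazing only at home. Finding that out costs another season, but drainage is expensive and cannot be moved.

I would therefore not allocate the budget on the single autumn bleed. Screen cows just before spring turnout to find about 30 negatives of similar age per herd, or as many as are available, and retest those animals at housing. Hold the money until then, and give it to the farm where a clearly larger proportion has turned positive.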